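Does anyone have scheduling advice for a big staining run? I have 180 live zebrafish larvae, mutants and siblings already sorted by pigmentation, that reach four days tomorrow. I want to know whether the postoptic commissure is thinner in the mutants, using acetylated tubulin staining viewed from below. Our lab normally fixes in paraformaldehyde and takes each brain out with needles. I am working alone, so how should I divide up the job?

Your larvae are not fixed yet, so you can still avoid some fifteen hours of needlework. Larvae fixed in trichloroacetic acid (TCA) come apart after brief collagenase treatment while their brains stay whole, and your tubulin antibody suits this preparation. Paraformaldehyde cross-links tissue and may not allow the same shortcut.

Tomorrow, anesthetize each group and put it in 2% TCA in PBST (PBS with 1% Triton X-100) for several hours at room temperature. Rinse well with PBST, then rock in PBS containing 1 mg/mL collagenase. Expect to need 10–20 minutes. At the first sign of breakup, or at 20 minutes, change into fresh PBST several times. Swirl the larvae gently in a dish and gather the freed brains for staining.

Send a few of each genotype through first, since yields are undocumented. Count the whole brains, digest for less time if they crumble, and confirm by fluorescence that sibling commissures are unbroken. If you also need bright-field anatomy or an antigen that TCA preserves poorly, reserve some larvae for your usual protocol.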